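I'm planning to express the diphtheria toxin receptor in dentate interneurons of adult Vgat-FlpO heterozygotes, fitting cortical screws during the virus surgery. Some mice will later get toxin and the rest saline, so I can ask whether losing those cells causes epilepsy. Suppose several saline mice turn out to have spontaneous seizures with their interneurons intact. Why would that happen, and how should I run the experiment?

It does happen in this line. In an affected colony, expect roughly half of injected, implanted carriers to seize within a recording week, even after two weeks of recovery and with nothing ablated. That is established for adults of one C57BL/6N colony, and you cannot assume yours is exempt.

Nobody knows why. The insertion might disrupt the Vgat gene and weaken inhibition, or the colony might have an unrelated susceptibility that surgery unmasks. Neither idea has been tested. Noncarriers can seize too, and no genotype difference is established.

After the two recovery weeks, take seven days of continuous video-EEG from everyone before giving toxin. This reveals existing seizures without explaining them, although whether another design would do better is unexamined. Make your saline mice identically operated carrier littermates, since they share the susceptibility whatever its source. Record through dosing and four further weeks, scoring each week separately.

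Reserve "caused epilepsy" for uniformly quiet baselines followed by lasting seizures in the toxin group alone. If mice seize beforehand, compare changes from baseline between groups, and go no further than "worsened epilepsy."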